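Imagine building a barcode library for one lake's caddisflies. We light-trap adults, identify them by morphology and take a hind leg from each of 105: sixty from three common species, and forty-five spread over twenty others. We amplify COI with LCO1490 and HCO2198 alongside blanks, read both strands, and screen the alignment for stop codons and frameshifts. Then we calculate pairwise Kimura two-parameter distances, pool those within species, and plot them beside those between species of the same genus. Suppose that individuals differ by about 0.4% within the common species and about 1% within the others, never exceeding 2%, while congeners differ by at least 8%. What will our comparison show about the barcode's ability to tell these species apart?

Your sampling is uneven, and pairwise comparisons amplify that, so it is worth checking what goes into the pooled distribution. Twenty individuals from each common species give 190 pairs apiece, or 570 in all. Forty-five individuals spread fairly evenly over twenty species give only about 30 pairs. Roughly 95% of your within-species distances will then come from three species, and the pooled mean will be about 0.43%, compared with about 0.9% if each species counted equally.

That understates the typical species' variation about twofold, but it cannot alter the separation. No within-species distance exceeds 2%, and no distance between congeners falls below 8%. Reweighting changes the heights of the histogram bars without moving those limits. The largest within-species distance would have to quadruple before the distributions touched.

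Amplifying the wrong template, such as a nuclear COI copy or a contaminant, could create misleading outliers. Using legs, running blanks, reading both strands and checking the reading frame make that a small risk, and the distances you describe show no sign of the deep splits or shared sequences that would matter.

Your plot will show a clear barcode gap, with within-species distances concentrated near 0.4% and ending by 2%, an empty stretch of at least six percentage points, and congeneric distances from 8% upwards. COI will distinguish the sampled congeners cleanly, supporting its use for this lake's library. Describe the pooled mean as mainly reflecting the common species, and report each species' maximum internal distance beside its nearest-neighbour distance. That also covers species with no sampled congener, although any represented by one specimen will have no estimate of internal variation.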